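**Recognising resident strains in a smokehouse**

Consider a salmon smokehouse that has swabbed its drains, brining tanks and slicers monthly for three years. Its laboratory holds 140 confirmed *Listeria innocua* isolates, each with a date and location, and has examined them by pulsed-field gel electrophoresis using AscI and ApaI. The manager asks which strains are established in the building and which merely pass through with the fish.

The answer depends heavily on which isolates enter the analysis. This enzyme pair was chosen for *L. monocytogenes*, and certain *L. innocua* clones yield good AscI patterns but nothing usable with ApaI. Demanding two profiles erases every member of such a clone, even when it is the dominant resident.

Begin, therefore, with all acceptable AscI patterns. Cluster them by Dice similarity and UPGMA at 1.5% position tolerance, and group those that are indistinguishable. Give each ApaI failure one further attempt, using a fresh plug and a control known to cut with ApaI. If it fails again while the control cuts and the plug digests with AscI, "ApaI non-typeable" becomes the second half of its pulsotype.

Next, apply a persistence criterion chosen beforehand, such as recurrence over at least six months. Mark conclusions that rest on one enzyme and check representatives by sequencing. Repeated arrival on fish can also produce recurrence.

The frequency of these clones is poorly known, so each laboratory should tally its own failures by AscI type and by run.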